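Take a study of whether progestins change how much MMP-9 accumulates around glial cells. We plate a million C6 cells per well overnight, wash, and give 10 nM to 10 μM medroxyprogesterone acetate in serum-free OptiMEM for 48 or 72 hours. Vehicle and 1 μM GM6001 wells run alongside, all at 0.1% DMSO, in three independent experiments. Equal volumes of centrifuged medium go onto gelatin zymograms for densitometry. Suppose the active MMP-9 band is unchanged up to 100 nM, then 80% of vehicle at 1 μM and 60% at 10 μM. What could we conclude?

I first want to know whether a weaker band means less enzyme. Electrophoresis separates MMP-9 from reversible inhibitors and TIMPs, so carried-over drug is an unlikely explanation. For the same reason, GM6001 added to the cells needn't erase the band, and its failure to do so wouldn't trouble me. DMSO is matched throughout.

Next I wonder about cell number, since equal volumes measure accumulation per well. To explain the whole effect, the top dose would need to leave roughly 40% fewer productive cells over the incubation. These dense, serum-free cultures have limited scope for growth differences, and I wouldn't expect that much killing, although I'd count viable cells before claiming a per-cell effect. Either way, the medium would contain less.

I also notice that this is the active band, which could fall through reduced production or reduced activation. The proenzyme band on the same gels would help distinguish those.

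I would conclude that medroxyprogesterone acetate lowers accumulated active MMP-9 in C6 medium in a concentration-dependent way, by about 20% at 1 μM and 40% at 10 μM, with no detectable effect up to 100 nM. I would leave the mechanism and other progestins open, since this drug also activates glucocorticoid receptors at those concentrations.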